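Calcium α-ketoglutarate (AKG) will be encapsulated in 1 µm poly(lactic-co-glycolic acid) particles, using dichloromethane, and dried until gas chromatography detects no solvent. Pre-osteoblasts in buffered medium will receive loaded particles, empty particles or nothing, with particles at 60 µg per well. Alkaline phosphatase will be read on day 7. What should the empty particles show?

Residual solvent is the obvious worry, and your drying criterion disposes of it. A degradable carrier can also skew results if it sheds something that cells tolerate badly. That is probably part of why AKG polyesters built from 1,10-decanediol suppress differentiation, while their 1,8-octanediol counterparts promote it.

Your polymer, though, has no diol monomer. It yields lactate and glycolate, both well tolerated at this dose, and these cells barely take it up. Expect empty particles to read close to untreated wells, and proceed as drafted.

1. Prepare and dry both batches identically.
2. Add 60 µg per well.
3. Compare loaded with empty particles on day 7, using untreated wells as the baseline.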